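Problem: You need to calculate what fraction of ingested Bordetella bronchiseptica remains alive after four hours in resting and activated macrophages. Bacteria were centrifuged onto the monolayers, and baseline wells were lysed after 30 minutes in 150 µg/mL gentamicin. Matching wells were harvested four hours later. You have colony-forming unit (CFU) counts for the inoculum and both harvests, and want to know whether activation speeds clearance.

A colony count represents intracellular bacteria only when those outside are dead and the macrophages are intact. Your baseline may meet neither condition. Genuine recovery can be as low as 0.01% of input, and a brief exposure to 150 µg/mL may spare more than that. Those survivors inflate the denominator, so their later death looks like clearance. Centrifugation also accelerates cytotoxic injury, which lets the drug kill bacteria within leaky cells.

Rebuild the baseline as follows, giving the first step the most care.

1. Establish complete killing. Incubate the full inoculum in assay medium alone with 0.25, 0.5, 1 and 2 mg/mL gentamicin for 30 minutes at 37 °C. Remove the drug by washing and plate the entire sample. Select the lowest level that yields no growth on repeated runs. Expect roughly 1 mg/mL, though the evidence is narrow and your isolate may need less.
2. Add about 100 bacteria per macrophage and leave them for one hour, unspun.
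3. Apply the selected dose for 30 minutes. For 1 mg/mL, use 20 µL of 50 mg/mL stock per mL of final volume.
4. Assay the medium for lactate dehydrogenase before each lysis. Release above uninfected controls calls for fewer bacteria or a briefer infection.
5. Wash, lyse with 0.5% Triton X-100 and plate. Percent recovery is 100 × recovered CFU / input CFU.
6. Multiply input CFU by the cell-free surviving fraction. This background must lie far below your smallest count.
7. Calculate percent survival as 100 × four-hour CFU / baseline CFU.

Concentrated gentamicin might reach internalized bacteria, so verify baseline differences with microscopy that separates surface from internal organisms. Lysosomes may also start killing before the first harvest. Include parallel wells with 40–100 nM bafilomycin A1 during the antibiotic step, where a rise in counts would suggest such early losses.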